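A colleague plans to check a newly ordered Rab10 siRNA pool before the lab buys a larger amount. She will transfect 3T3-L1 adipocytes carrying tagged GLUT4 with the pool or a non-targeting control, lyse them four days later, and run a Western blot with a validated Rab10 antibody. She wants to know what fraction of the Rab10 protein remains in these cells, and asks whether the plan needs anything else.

The antibody on this blot recognises Rab10 itself, so the answer never passes through a GLUT4 readout. That makes the choice of cell line straightforward.

Knockdowns in tagged cells deserve suspicion when the reporter's movement is used to decide whether a gene matters. There is a 3T3-L1 line in which the reporter largely fails to show siRNA effects that are evident on endogenous surface GLUT4 in parental cells. A question about translocation would therefore call for surface and total GLUT4 measurements in the parental line. She is asking only how much target protein is left, and a blot of the transfected cells measures that directly. Parental lysates would add nothing to the answer.

Ordinary blotting practice is enough. She should load equal protein, keep the signal in the linear range, and normalise each Rab10 band to a total protein stain. Dividing the normalised knockdown value by the normalised control value gives the fraction remaining, which she should average over independent transfections.

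The plan is approved as written, with the tagged cells alone.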